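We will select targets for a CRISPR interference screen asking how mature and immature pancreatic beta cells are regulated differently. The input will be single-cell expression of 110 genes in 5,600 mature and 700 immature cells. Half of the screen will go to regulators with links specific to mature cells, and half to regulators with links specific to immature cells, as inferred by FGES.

Standard practice would reduce both populations to 700 cells, yet for links specific to the abundant population this fails to improve area under the ROC curve (AUROC) over full-size bootstrapping.

Mature-specific links will therefore be scored by bootstrapping both populations at their original counts and taking mature minus immature edge frequency. Precision may remain poor, so targets are provisional. Immature-specific links, for which equal counts tie or win on AUROC, will be scored as immature bootstrap frequency minus frequency in repeated 700-cell mature subsets drawn without replacement.

Why should direction matter? Subsetting lowers the mature edge frequencies. For mature-specific links, this probably sacrifices more signal than it removes bias, whereas for immature-specific links it merely reduces the term subtracted. Drawing with or without replacement may also play a part.

Because the rule awaits confirmation in naturally different cell states, we will first compare the schemes on simulated expression at our counts. A scheme that wins or ties both ways will be used alone. Otherwise, each half of the screen will be filled using its direction's winner.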